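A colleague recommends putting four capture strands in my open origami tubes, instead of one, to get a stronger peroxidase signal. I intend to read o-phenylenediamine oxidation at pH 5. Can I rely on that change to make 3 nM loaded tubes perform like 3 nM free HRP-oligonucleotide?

No. Use four, because that roughly triples the rate, but such tubes can still fall about fivefold short. Outcomes differ among labs, with some closed cages far exceeding free enzyme, so you need your own conversion factor.

Assay dilutions of thoroughly purified tubes alongside free conjugate mixed with captureless tubes, all in your working buffer and substrate. Where blank-corrected initial rates track concentration proportionally, divide the rate per mole of tubes by that per mole of conjugate. Divide 3 nM by this ratio and use the tubes at that concentration.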